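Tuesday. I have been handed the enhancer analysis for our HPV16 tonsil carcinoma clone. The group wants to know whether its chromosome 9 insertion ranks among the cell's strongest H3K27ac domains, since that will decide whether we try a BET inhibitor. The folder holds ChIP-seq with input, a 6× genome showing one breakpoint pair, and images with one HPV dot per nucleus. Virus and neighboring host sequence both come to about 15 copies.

I should split the copies by arrangement before ranking anything. Those tidy observations could conceal a second, purely viral array, whose two host junctions might go unsequenced. Crediting its reads to chromosome 9 would inflate the rank, while silent copies would dilute ChIP/input enrichment.

I'll request a single-cutter Southern with an HPV probe and estimate the site's copies as 15 × junction signal / total signal. Two-color fiber-FISH will check that, provided I also score viral fibers without flanks. My enhancer call will rest on junction-spanning fragments and adjacent host chromatin.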